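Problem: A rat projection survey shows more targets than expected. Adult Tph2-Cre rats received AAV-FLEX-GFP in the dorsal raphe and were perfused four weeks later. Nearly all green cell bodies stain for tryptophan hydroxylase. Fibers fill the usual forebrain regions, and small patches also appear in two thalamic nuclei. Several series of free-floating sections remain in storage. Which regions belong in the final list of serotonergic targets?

Likely cause: Some fibers may come from other neurons. FLEX and lox-stop-lox vectors can both express without Cre, and most dorsal raphe neurons are not serotonergic. Even a few stray axons could create an apparent target if they converge. A good cell body count cannot identify a distant fiber.

Remedy: Establish the identity of the axons within every target.

1. Set aside a series covering the injection and all labeled regions.
2. Incubate for 48 hours at 4°C in chicken anti-GFP (1:1,000), goat anti-serotonin transporter (SERT, 1:5,000) and rabbit anti-serotonin (1:5,000), diluted in PBS with 0.2% gelatin and 0.25% Triton.
3. Add spectrally distinct donkey secondaries (1:200) for two hours at room temperature. Titrate until thin serotonin fibers are clear.
4. Locate candidate fields in adjacent sections stained for GFP with nickel-enhanced DAB. Winding, beaded fibers suggest terminals, while straight, smooth ones suggest passage.
5. Collect confocal stacks of each field in the fluorescent series (63×/1.4, one Airy unit). Accept a GFP axon only if SERT or serotonin follows it through successive planes, since unrelated fibers often cross.
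6. List only confirmed fields. For each region and rat, report specificity as colabeled GFP axon length divided by total GFP axon length.

If fibers show only GFP: Record them separately as unconfirmed, because true serotonin axons can stain faintly. Check that GFP-negative serotonin fibers stained at the same depth, and examine those nuclei in injected Cre-negative rats.

Cautions: In mice, allow for roughly 1–10% of labeled ascending axons being non-serotonergic. That estimate rests mainly on high-titer lox-stop-lox vectors, so use step 6 to obtain your own. Assign the source from labeled cell bodies, since virus travels beyond co-injected beads. SERT cannot establish identity in pups under about two weeks old.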